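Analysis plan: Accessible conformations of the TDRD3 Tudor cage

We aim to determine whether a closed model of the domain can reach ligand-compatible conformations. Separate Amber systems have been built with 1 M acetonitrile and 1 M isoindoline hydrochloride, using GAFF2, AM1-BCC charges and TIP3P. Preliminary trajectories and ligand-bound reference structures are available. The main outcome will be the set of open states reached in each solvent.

Probe dispersion will be assessed before any protein analysis. Protonated isoindoline can self-stack in spite of its net charge, so accepting the nominal concentration could make a shortage of free probe look like a reluctant cage.

We will define aggregation as persistent stacks plus a prominent 3.5–6 Å peak in the ring-centre radial distribution. Because its extent is poorly characterised, we will also record cluster sizes.

If that criterion is met, each isoindoline will receive an uncharged dummy atom at its aromatic centre. Dummy pairs will follow U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6], where Rmin = 12 Å and ε = 0.0001 kcal/mol. All remaining dummy Lennard-Jones pairs will be set to zero. Acceptance will require loss of the peak and a plateau close to one. We will note that this restricts multiple occupancy of the pocket. Acetonitrile will remain unmodified.

Each solvent will then contribute the final 10 ns of ten 20 ns replicas. Frames will be grouped by cage side-chain RMSD, retaining minor clusters. Open candidates, identified by volume, cross-cage distance and inspection, must redock reference ligands to below 2 Å RMSD.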